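A short DNA sequence seen only four times is thrown away as an error by the bacterial comparison program SKA2. With shallow sequencing, plenty of real sequences are that scarce, so true differences disappear and isolates look too alike. A rule made for plentiful signal removes real cases wherever signal is thin.

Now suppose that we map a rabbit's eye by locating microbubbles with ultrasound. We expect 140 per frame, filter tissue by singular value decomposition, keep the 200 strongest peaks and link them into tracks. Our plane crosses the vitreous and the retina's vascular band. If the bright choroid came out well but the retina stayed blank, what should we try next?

Here too, weak candidates are dropped unexamined. Dim retinal bubbles correspond to the scarce sequences, except that their bar is set by competitors: choroid, clutter and noise probably fill the 200 places. We might declare a perfused layer empty.

A cap can do this despite exceeding the bubble count. Before moving the probe or injecting more, reconstruct the same data with only the cap removed. Coherent vessels standing out from the vitreous background would show that processing hid them. Don't measure that map, because false localizations enter too. For numbers, register before filtering, subtract the standard deviation of vitreous intensity, and split the flow by direction. Only then localize, with no cap that frames routinely hit, and keep tracks lasting at least 10 frames.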